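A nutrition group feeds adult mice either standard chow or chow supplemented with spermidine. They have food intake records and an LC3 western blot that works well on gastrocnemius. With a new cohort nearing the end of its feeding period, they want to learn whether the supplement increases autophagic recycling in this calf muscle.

**1. Which quantity answers their question?**

They need flux, estimated as mean normalized LC3-II after colchicine minus the mean after vehicle. Untreated levels confuse faster synthesis with slower breakdown. Mice on each chow get 0.4 mg/kg colchicine or vehicle intraperitoneally, twice, 24 hours apart. Muscle is taken a day after the second injection and blotted together. The supplement-by-colchicine interaction tests the effect.

**2. What should precede the main experiment?**

They should verify that colchicine increases gastrocnemius LC3-II in wild types eating standard chow, and calculate group sizes from that pilot. Fed mice commonly respond, but this has not held in every laboratory, and muscles may differ. A clear increase permits an entirely fed study.

**3. What follows if there is no increase?**

Basal flux is then undetermined, and the supplement cannot be declared ineffective. The dose stays fixed, since 0.6 mg/kg risks deaths. They add arms fasted during treatment, as they would to study induction, and interpret these separately as induced flux. This demands explicit approval, drinking water, careful monitoring and the shortest fast shown to work, because mice can lose about a fifth of their weight in 48 hours.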